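In baked wheat cookies made with whole egg powder, the Morinaga sandwich ELISA recovers a smaller share of the ovalbumin at trace levels. It recovers about four fifths at roughly 60–110 mg/kg, but only a little over a third at a few mg/kg. If you correct a trace reading with the recovery of one concentrated reference, expect to report about half the true content, even with the same recipe and bake. Near a limit, that can release a product that should fail. The cause of the decline is unknown.

A single recovery factor is still right for samples close in concentration to a matching reference. You also need no low-level calibration to reject a product whose raw reading already exceeds the limit, or when the limit is defined as an uncorrected kit reading.

For trace egg in such cookies with this kit, calibrate near your limit. The decline is not established for other kits, allergens, foods or processes, so run a check there. Make one incurred batch at your limit, meaning that the allergen goes in before processing. Assay three separate extractions beside your usual concentrated reference and a blank. If the recoveries agree, and are precise enough to reveal a gap that would change your decision, keep the single factor. If the low-level recovery is clearly lower, confirm it with a batch dosed from a fresh premix, because underdosing would look like poor recovery, and then calibrate near the limit.

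Match your references to the product's recipe and processing. One way to make low-level references is to add the allergenic ingredient to the dough as a diluted premix. Calculate each true concentration as the mass of target protein added divided by the finished product mass, which accounts for baking loss. Include a blank and levels on both sides of the limit, and extract them alongside your samples.

To convert readings, first try interpolating between neighbouring references. For a sample reading y between reference readings y1 and y2, with true concentrations c1 and c2, the estimate is c1 + (y − y1)(c2 − c1)/(y2 − y1). Check its accuracy with an independently prepared reference at the limit, and do not extrapolate below your lowest level.

Hold any product that would fail at a plausible low recovery until those references are measured. Judge trace samples against an incurred reference at the limit, and release them only when they read below it by more than the measurement uncertainty.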